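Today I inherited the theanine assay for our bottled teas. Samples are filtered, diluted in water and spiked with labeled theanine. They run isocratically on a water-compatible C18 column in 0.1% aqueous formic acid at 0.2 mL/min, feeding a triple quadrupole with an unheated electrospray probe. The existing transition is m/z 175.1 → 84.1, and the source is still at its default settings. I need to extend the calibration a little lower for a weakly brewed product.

These peak areas arise when the spray makes charged droplets, the solvent evaporates and the first quadrupole passes one chosen ion for fragmentation. I therefore see only the theanine that arrives at the mass I selected. Before tuning, I should consider whether much of it could arrive at another mass.

That can happen to small polar amines when an unheated probe sprays acetonitrile-rich eluent. More nebulizing gas and faster flow may then shift the signal into [M+ACN+H]⁺, so that the protonated molecule shrinks even as total signal grows. In that case I would look 41 units higher and consider quantifying there.

My eluent, however, is aqueous formic acid, and my samples are diluted in water. Nothing supplies acetonitrile, and an unheated probe cannot make that adduct without it. I will keep 175.1 and optimize normally.

1. I will inject a low standard through the column at 0.2 mL/min to establish the present signal-to-noise ratio.
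2. I will raise the nebulizing gas in steps, repeating injections and keeping the setting that gives the best stable response.
3. I will adjust drying gas and desolvation temperature, since water evaporates slowly, and then refine the collision energy.
4. I will save those settings and use them for every standard and sample.
5. I will add lower calibrators and fit the area ratio of protonated theanine to its protonated labeled standard against concentration.
6. I will check carryover, spike recovery and ion suppression in the new tea, allowing for the theanine it already contains.
7. I will run replicates at the new limit, accepting accuracy within ±20% and a CV no higher than 20%.

If I still need more signal, I can dilute the tea less and recheck suppression.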